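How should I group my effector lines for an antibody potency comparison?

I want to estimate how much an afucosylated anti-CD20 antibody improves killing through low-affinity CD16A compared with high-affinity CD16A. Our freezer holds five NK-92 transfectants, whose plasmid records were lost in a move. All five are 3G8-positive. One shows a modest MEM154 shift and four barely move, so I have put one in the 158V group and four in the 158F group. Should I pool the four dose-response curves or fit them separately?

On NK-92 transfectants, MEM154 staining can be weak even when the receptor is 158V and 3G8 is clearly positive. The probable reason, not directly tested, is that these cells carry far less CD16A than the primary NK cells on which the typing rule works. Your four "F" lines could therefore include V lines, and your potency comparison could turn out to be V against V. Settle the groups before fitting anything.

1. Relabel all five as "CD16A-positive by 3G8; residue 158 undetermined."
2. Keep 3G8 as your expression measurement. Divide its geometric mean fluorescence by that of its isotype control. Treat this as approximate density, since 3G8 binds V somewhat better than F.
3. With the construct records gone, make cDNA from each line, amplify FCGR3A across residues 48 and 158, and sequence it. Databases may list the latter site as V176F or rs396991. Run parental NK-92, which retains the endogenous gene, and a control without reverse transcriptase to detect contaminating DNA.
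4. If a line may have received both constructs, use deep sequencing to measure their proportions, which need not be equal.
5. Regroup by sequence. A V read stands even when MEM154 is nearly flat. If you have no F line, you will need to obtain one.
6. Should you want MEM154 as support, stain verified V and F transfectants in parallel, matching host, culture conditions and approximate 3G8 signal. Interpret MEM154, or its ratio to 3G8, only if those controls separate reproducibly. Donor cells cannot substitute for them.
7. Fit each line separately, then compare the antibodies within the verified groups, reporting 3G8 levels alongside.

Do not use the killing curves to confirm the groups. The variants can kill similarly at saturating antibody, and F's disadvantage at lower doses depends on the target. Resting the cells without IL-2 will not settle it either, since 3G8 staining can rise without a useful gain in MEM154.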